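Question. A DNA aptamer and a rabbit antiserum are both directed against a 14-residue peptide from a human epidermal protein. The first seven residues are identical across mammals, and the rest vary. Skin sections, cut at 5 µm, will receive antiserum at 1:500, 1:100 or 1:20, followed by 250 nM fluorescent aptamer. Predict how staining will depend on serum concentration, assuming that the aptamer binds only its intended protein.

Model answer. The two reagents come from selections with different biases, so they need not have converged on one location. A dose response is expected only where the competitor gets in the probe's way. Here the rabbit may respond poorly to the conserved half, which resembles its own protein, and direct its antibodies at the variable half. The aptamer could bind either.

There are consequently two possible results. With overlapping sites, staining should decrease as serum increases. With separate sites, it may remain level even at 1:20. The sequence cannot tell us which will occur, and a level response could wrongly be taken to discredit the aptamer.

An antiserum can leave part of even this short a peptide accessible, so undiminished staining is compatible with specificity. To test that explanation, bind the antibodies to protein A beads and compare aptamer capture with and without peptide. Use 3 µM peptide, wash away what is unbound, add 1 µM aptamer, and measure what survives washing by real-time PCR. Separate sites should give enrichment that is absent with pre-immune beads or a blockable aptamer. On skin, pre-incubation and staining with a 50-fold molar excess of recombinant target should weaken this aptamer's signal, but not that of one against an unrelated protein.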